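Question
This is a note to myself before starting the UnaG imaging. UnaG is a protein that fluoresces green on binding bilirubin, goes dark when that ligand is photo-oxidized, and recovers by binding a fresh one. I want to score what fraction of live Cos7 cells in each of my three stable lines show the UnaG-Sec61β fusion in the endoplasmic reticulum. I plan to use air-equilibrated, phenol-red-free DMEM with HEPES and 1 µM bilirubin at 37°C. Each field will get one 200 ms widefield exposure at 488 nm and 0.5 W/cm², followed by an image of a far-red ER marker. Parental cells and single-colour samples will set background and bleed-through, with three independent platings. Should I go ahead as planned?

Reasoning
The obvious worry is that the imaging light destroys the ligand and makes positive cells look negative, so let's put a number on it. Exposing at 0.5 W/cm² for 200 ms delivers 0.1 J/cm², or about 2.5 × 10¹⁷ photons per square centimetre. With a typical fluorescent protein cross-section of around 2 × 10⁻¹⁶ cm², each molecule is excited about fifty times. Appreciable loss would need a bleaching probability approaching one percent per excitation, far above what I would expect from a usable fluorophore. Oxygen is available, but there is too little light for it to matter, and one frame doesn't depend on recovery.

What about the bilirubin itself? It is hydrophobic, so it enters membranes, and it absorbs blue light. Could it paint a false ER? Unbound bilirubin is barely fluorescent, and parental cells in the same medium would show any such signal. Could we instead have too little? From what I know of UnaG, its affinity is subnanomolar, so 1 µM leaves a wide margin even with some oxidation or sticking to plastic. That concentration is also unlikely to harm cells during a short session.

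Then there is the medium. HEPES and the riboflavin in DMEM can generate peroxide under illumination, but that becomes a problem with sustained exposure. Here the green image is finished in a fifth of a second, before any damage could plausibly rearrange the ER. The far-red image comes afterwards, so it can't bleach the signal we are scoring, and the single-colour samples cover bleed-through.

Finally, the fusion might misdirect Sec61β or aggregate at high expression. But whether it reaches the ER is exactly what we are measuring, and the independent marker lets us see that. We are asking for a fraction of cells with a recognisable pattern, so modest brightness differences should matter little, and three platings will show how reproducible that fraction is.

None of these holds up as a reason to change anything, and I'm quite confident in the design. Yes, go ahead as planned.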